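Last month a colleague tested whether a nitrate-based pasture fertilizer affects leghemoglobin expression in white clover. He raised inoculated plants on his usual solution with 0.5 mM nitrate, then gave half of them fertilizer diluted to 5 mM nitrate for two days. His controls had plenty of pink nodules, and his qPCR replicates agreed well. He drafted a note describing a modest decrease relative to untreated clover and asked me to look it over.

The word "modest" may be wrong, because his untreated clover was already receiving nitrate. Pink nodules cannot show that transcripts are at their full level. In Lotus, a brief spell at 0.5 mM can remove something like half of them. Clover may differ, so he should measure the loss himself.

I recommended repeating the work with plants given no nitrogen from inoculation onward. For the last two days of week four, he should keep one set that way, give one 0.5 mM nitrate, give one the fertilizer, and include a matching nitrate-free salt control. He should then harvest them together and quantify each gene against two stable references.

The fertilizer effect belongs against the zero-nitrate set. Dividing expression at 0.5 mM by expression at zero gives the factor by which a low-nitrate control would multiply his fold repression. A further set grown on his usual solution throughout would show whether prolonged exposure behaves similarly.

Meanwhile, his note can stand as a transcript comparison between low and high nitrate, with "untreated" removed.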